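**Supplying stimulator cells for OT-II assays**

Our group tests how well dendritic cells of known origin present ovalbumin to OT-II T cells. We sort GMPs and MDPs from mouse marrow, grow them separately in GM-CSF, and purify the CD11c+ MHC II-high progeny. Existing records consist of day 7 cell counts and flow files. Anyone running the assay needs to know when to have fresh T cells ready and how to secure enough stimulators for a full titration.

1. Schedule T cells for day 7 of MDP cultures and provisionally days 16–21 of GMP cultures. MDP-derived dendritic cells peak by about one week and GMP-derived ones after two, so a shared harvest on days 7–9 leaves the GMP titration short of cells.
2. Seed 500–1,000 progenitors with 50,000 congenic filler cells per well in 48-well plates. Renew half the GM-CSF medium every three to four days to sustain three weeks of growth.
3. Before ordering OT-II mice, count pilot wells on days 7, 14, 17 and 21, since these dates come from a single laboratory. Calculate yield as live cells × donor fraction × dendritic cell fraction among donor cells. Use the highest yield, because percentages can climb while numbers drop.
4. Collect by gentle pipetting to leave macrophages behind, and sort live donor CD11c+ MHC II-high cells. The GMP product should be mainly CD32b-positive, but so are some MHC II-intermediate precursors, which must be excluded.
5. Include day 21 cultures of both origins when comparing potency. Otherwise, culture age could explain any difference.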